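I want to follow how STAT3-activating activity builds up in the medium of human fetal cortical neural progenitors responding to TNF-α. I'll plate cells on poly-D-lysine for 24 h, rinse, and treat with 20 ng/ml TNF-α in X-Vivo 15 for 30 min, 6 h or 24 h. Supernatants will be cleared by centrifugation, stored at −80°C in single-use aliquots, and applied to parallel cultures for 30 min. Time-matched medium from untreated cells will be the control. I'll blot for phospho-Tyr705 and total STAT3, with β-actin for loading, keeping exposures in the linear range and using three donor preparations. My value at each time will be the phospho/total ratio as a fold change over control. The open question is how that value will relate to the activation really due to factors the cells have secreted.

Your supernatants will carry over TNF-α, which the control lacks. At 20 ng/ml, roughly 0.4 nM trimer, much will probably survive 24 hours. However, TNF signals chiefly through NF-κB and MAP kinases, and its Tyr705 response generally depends on inducing cytokines such as LIF or IL-6. Making and accumulating those takes an hour or more, beyond your 30-minute exposure. Your 30-minute supernatant also tests this, since it holds the most TNF and almost no newly made cytokine.

Saturation could flatten the later points. As a rough estimate, 20–500 pg/ml of LIF is 1–25 pM, against high-affinity binding at around 10–100 pM. That is mostly within the responsive range, with some compression possible at the top. Depletion by recipient cells over 30 minutes should be modest, and total STAT3 will barely change.

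Your fold change should therefore be a fair measure of the extra activation due to secreted factors, probably near one at 30 minutes and higher at 6 and 24 hours. It reflects net accumulated activity relative to basal secretion, and need not be proportional to cytokine concentration. If the two late values coincide, dilute those supernatants fourfold before concluding that accumulation has stopped.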